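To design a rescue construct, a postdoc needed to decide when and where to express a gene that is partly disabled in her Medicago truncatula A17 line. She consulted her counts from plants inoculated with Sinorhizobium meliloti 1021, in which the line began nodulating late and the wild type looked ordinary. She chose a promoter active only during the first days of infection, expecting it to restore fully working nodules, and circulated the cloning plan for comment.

First repeat the time course with the highly compatible S. medicae WSM419 alongside 1021, giving mutant and wild type equal inoculum densities. The promoter choice assumes an early defect, but a mediocre partner like 1021 can magnify a weak allele's initial lag and mask later trouble while controls look fine. Score primordia, white nodules and pink nodules at roughly 4, 10 and 18 days, and check whether the mutant's shortfall differs between strains. If WSM419 gives timely primordia but too few pink nodules, include a promoter active during maturation. A lag with both supports testing early expression.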